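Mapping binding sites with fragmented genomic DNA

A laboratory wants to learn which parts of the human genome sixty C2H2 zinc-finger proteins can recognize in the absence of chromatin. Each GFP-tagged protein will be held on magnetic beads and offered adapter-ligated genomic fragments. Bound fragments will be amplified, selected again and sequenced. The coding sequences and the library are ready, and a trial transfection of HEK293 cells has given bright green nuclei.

The choice likely to matter most is where the protein is made, and the first choice should be wheat germ extract. Expect motifs for roughly half of such proteins, compared with about one in six from human cell lysate and one in ten from E. coli-based translation. These figures are approximate and their cause is unknown, but a native host plainly does not guarantee a motif.

Clone each insert behind eGFP in an SP6 wheat germ vector. Express it by coupled transcription-translation, allowing 5 µL per selection per cycle. Capture it for one hour on BSA-blocked protein G beads carrying anti-GFP, and wash away extract and template. Bind the fragments for one hour in mild, zinc-supplemented buffer with about 140 mM KCl at pH 7, then wash extensively and amplify.

Judge each preparation by reproducible motif enrichment. Fluorescence and western blots reveal only failed expression, since unproductive preparations usually look normal. Keep lysate for rescuing failures. To check the advantage locally, run matched constructs, including known binders, from each source in one batch.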